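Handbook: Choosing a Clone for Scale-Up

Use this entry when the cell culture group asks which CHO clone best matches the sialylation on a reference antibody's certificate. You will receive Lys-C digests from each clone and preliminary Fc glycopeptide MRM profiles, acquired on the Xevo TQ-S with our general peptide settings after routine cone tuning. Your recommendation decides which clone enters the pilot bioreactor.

1. Measure source fragmentation before ranking, because it can make an oversialylated clone appear to match. Calculate F = D/(D + P) from desialylated (D) and parent (P) areas at the parent's retention time, with the native smaller form resolved.
2. Vary desolvation temperature, gas flow and capillary voltage factorially, since these, especially the first two, can cause losses that cone tuning never reveals.
3. Rerun the digests where F is lowest with adequate signal, because the bias has no standard size to subtract.
4. Calibrate against released-glycan HILIC fluorescence to correct unequal responses, then choose the clone.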